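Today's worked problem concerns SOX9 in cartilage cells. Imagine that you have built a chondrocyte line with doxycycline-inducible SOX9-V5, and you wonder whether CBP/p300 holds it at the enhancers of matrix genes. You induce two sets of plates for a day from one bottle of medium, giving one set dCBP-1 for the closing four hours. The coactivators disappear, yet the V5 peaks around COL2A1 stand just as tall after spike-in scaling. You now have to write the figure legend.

Ask yourselves what sets the height of a peak. Until sites saturate, it depends both on how much SOX9 is present and on how well each molecule binds. Double the first, halve the second, and the peak stays put. Sharing a bottle of medium does not fix the amount, because a short spell without CBP/p300 can increase a transgene's output. That observation rests on a single cell line, so find out what your chondrocytes do.

Run a quantitative V5 immunoblot on nuclei harvested on the same timetable. If the treated cells hold more SOX9, give them progressively less doxycycline until their band equals the control's. Redo the ChIP at that pair of doses, saving some cells to confirm both the match and the degradation.

Could you fix this on the computer instead? Spike-in scaling knows nothing about SOX9 expression, and dividing by abundance is unreliable when binding is cooperative or saturable. Until you have that blot, your legend should read, "Signal was unchanged at equal inducer doses."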